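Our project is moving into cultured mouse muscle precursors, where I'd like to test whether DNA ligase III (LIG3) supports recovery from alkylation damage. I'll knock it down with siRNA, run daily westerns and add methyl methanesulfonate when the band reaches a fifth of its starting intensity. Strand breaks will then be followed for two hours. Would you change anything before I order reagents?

I would add an activity measurement before fixing the treatment day. After conditional LIG3 deletion in chicken cells, extract ligation collapses while the band persists, so waiting on the blot uses up the time before apoptosis. Results vary from lab to lab, and the relationship is unsettled for mouse cells and siRNA. Assume neither agreement nor mismatch, and don't borrow the chicken schedule.

Make dialyzed high-salt whole-cell extracts on days 0, 2 and 3, continuing if knockdown is slow, and monitor cell death. Blot each one. Also give 0.5–2 µg an hour at 25°C with 50 ng cut plasmid in ligation buffer, then deproteinize and examine joining on agarose. Calibrate both readouts with dilutions of the starting extract, and add 5 ng purified LIG3β to inactive samples to see whether joining returns.

If the readouts fall together, your western threshold is adequate. Persistent joining calls for checking knockdown and whether other ligases drive the assay. Schedule the alkylation treatment for the first day when joining is largely lost, added ligase restores it and the cells remain healthy.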